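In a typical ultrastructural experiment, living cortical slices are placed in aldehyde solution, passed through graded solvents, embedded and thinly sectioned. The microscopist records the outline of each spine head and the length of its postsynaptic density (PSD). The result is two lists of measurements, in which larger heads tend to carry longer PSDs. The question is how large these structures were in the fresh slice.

Each measurement reflects a native size and that structure's response to processing. Write fixed head diameter as d/S and fixed PSD length as L/P. Nothing requires S to equal P, because dividing two variables by different constants preserves their correlation. A shared correction is therefore unjustified, and watery heads can indeed contract while protein-rich PSDs hold their size.

If heads contract equally in all directions, their profile areas fall by a factor of S² and their volumes by S³. Random sectioning thus yields the native area distribution compressed by S². Approximate the native distribution with high-pressure-frozen, freeze-substituted tissue from the same animals, sampling some 300 profiles from each preparation. The area multiplier k giving the lowest χ² between them estimates S², so S = √k. Obtain P from the PSD lengths alone.

For similarly prepared young mouse slices, begin with S = 1.22, S³ = 1.81 and P = 1. Forcing P to equal S would overstate PSD area by roughly half. Agreement across laboratories is incomplete, so verify both factors against your own frozen material.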